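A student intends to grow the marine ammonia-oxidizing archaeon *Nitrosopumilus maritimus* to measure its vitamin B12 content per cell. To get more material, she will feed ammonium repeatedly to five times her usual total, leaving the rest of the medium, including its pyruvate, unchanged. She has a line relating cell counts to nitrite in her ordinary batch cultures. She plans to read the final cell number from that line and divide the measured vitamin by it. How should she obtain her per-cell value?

Nitrite accumulates whenever cells oxidize ammonia, whether or not they divide. It tracks cell number only while the yield of cells stays constant.

**1. Why might her line mislead her?**

In some ammonium-fed archaeal cultures, cell numbers level off while nitrite keeps climbing. Whether *N. maritimus* does this is not established, so she should check before extending her line. If she assumed 100 cells for every 60 present, her vitamin content per cell would be 40% too low.

**2. What should she measure?**

She should measure cells and nitrite together after each feed and at harvest, using direct counts or DNA calibrated against 16S qPCR for her own organism. Flat counts with rising nitrite reveal a stall.

**3. What should she do if growth stalls?**

She should follow cells and nitrite for several days in replicate tubes containing ammonium: untreated, with pyruvate at 1 mol per 2 mol of total ammonium, and with trace elements plus iron. She can then scale up whichever addition restores growth. Either way, she should divide the vitamin by the cells measured at harvest.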